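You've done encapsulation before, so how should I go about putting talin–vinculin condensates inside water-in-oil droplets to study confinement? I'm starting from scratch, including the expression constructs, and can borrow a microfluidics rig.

I haven't done bench work myself, but I'd get condensation working in bulk first, then encapsulate in fluorinated oil.

1. Make His-tagged full-length talin-2, full-length human vinculin carrying N773A/E775A plus K944Q/R945Q/K1061Q, and wild-type vinculin as a control. Vinculin needs both head-to-tail contacts disrupted to condense closed talin. The familiar N773A/E775A alone weakens only one, so expect essentially no droplets from it. Express in E. coli and purify by nickel, ion exchange and gel filtration. Label about 5% and freeze single-use aliquots.
2. Map roughly 0.5 to 10 µM of each at pH 7.5 and 50 to 150 mM KCl, with and without 0.25% methylcellulose or a few percent PEG. Start at 50 mM KCl with methylcellulose, as other conditions are less certain. Look for round condensates that fuse.
3. Use HFE-7500 with about 2% PEG-based fluorosurfactant. Test it by shaking a small emulsion, because interfacial adsorption is the likeliest failure. A bright rim calls for more surfactant or some BSA.
4. Use a hydrophobic flow-focusing chip with two aqueous inlets, so the proteins meet just before the junction. With a 20 to 30 µm junction, start near 50 µl/h per aqueous stream and 300 µl/h oil. Load scarce protein as a plug backed by oil.
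5. Image in a sealed chamber, since evaporation mimics a confinement effect. Compare condensate number and volume across compartments of about 10 to 100 µm, alongside a bulk sample.

Shaken emulsions may be enough, as they give many sizes in one sample. Microfluidics is better for uniform statistics, and giant vesicles for studying membrane binding, though the tail mutations may alter vinculin's lipid binding.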